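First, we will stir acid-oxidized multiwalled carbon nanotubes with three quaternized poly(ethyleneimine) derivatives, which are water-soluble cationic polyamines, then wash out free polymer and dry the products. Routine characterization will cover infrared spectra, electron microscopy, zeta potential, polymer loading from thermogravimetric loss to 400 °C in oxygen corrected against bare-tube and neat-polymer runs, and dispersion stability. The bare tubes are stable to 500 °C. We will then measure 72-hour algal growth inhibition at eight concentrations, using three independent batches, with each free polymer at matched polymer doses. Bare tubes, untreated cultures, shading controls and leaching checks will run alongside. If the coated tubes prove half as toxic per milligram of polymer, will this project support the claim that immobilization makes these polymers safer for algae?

The tubes absorb light as well as carrying polymer, so they could slow algal growth on their own. That would make the coated material look more toxic, however, and we have bare tubes and shading controls to measure it. The polymers can also desorb into the medium, but the leaching checks cover that, and dispersion measurements will show whether settling is reducing exposure.

The oxygen in the thermogravimetric run needs more thought, because it can burn carbon as well as polymer. Bare tubes survive to 500 °C, which seems to leave a comfortable margin. Yet coated tubes are in intimate contact with a fuel that releases heat and reactive fragments as it decomposes, and they may carry counterions and salt residues that promote carbon oxidation. Acid treatment has already left defects where burning can start. Some of the tube mass could therefore disappear below 400 °C, and we would count it as polymer. Neither correction run would reveal this, since it requires both components to be present together.

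Suppose a product really contains 20 percent polymer, and a quarter of its tube mass burns early. We would lose 20 milligrams of polymer and 20 of carbon from every 100, and report 40 percent loading. Our supposedly matched cultures would then receive half the intended polymer, so an unchanged toxicity would appear halved. Three batches would reproduce the same bias, while spectra, microscopy and zeta potential would confirm a coating without reliably weighing it.

As planned, then, the project would not securely support the claim. We cannot be sure that early burning will occur, but it is quite plausible and could account for the whole effect. We should measure loading independently by nitrogen elemental analysis, using bare tubes and each neat polymer as references, and set the doses from those values. If the twofold advantage persists, we can say that immobilization lowers toxicity to this alga under these test conditions.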